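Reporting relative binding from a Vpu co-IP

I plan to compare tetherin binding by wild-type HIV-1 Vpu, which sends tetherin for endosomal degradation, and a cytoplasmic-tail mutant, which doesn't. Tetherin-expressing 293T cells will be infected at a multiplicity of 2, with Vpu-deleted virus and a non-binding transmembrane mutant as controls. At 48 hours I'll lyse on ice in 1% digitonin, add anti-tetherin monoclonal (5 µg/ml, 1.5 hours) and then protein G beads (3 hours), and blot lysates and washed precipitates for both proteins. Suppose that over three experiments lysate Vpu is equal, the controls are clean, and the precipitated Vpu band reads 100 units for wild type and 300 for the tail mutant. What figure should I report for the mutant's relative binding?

Your Vpu band depends on both the amount of tetherin captured and the fraction carrying Vpu. Equal lysate Vpu does not establish equal bait, and wild-type Vpu has had much of 48 hours to degrade tetherin.

At a multiplicity of 2, about 86% of cells are infected. If, as a rough illustration, wild type removes 80% of their tetherin, the culture retains about 31% of the amount in the mutant sample. That alone gives a threefold difference in bait, as large as your whole effect.

Limiting antibody could equalise capture, but that is unlikely. Assuming 1 ml, your 5 µg supplies about 70 pmol of binding sites, whereas a few million cells with roughly 100,000 to a million tetherin molecules each supply about 0.5 to 5 pmol. Recovery should therefore follow tetherin abundance.

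Dividing by precipitated tetherin helps, but remains imperfect. In that illustration, nearly half the tetherin left in the wild-type sample comes from uninfected cells and never met Vpu. Wild type also selectively removes the tetherin it has bound. Both effects can make it look the weaker binder.

You should not report threefold binding, and these numbers alone support no relative binding figure. Quantify tetherin in the same precipitates within the blot's linear range, and report 3 divided by the mutant-to-wild-type tetherin ratio, labelled as Vpu recovered per tetherin. I expect that to be much nearer 1. For now, conclude that the mutant still binds. A firmer comparison needs matched tetherin levels, for example by putting both Vpu variants in a degradation-defective S52A/S56A background.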